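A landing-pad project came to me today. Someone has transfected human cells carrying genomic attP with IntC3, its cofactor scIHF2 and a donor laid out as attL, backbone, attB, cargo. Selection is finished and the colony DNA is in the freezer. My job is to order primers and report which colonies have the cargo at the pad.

Targeted colonies from such donors tend to arise through attP joining attL, with the backbone still aboard. If I ordered only the usual attB junction primers, I could call them all negative. So I'll sketch the circle broken at attL, which reads attP, backbone, attB, cargo, attL once inserted. I need one pair linking the upstream pad to the backbone and another linking the cargo's end to the downstream pad. This tendency isn't widely tested, so I'll run pairs for attB entry and backbone-free insertion too, and sequence whichever junctions appear.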